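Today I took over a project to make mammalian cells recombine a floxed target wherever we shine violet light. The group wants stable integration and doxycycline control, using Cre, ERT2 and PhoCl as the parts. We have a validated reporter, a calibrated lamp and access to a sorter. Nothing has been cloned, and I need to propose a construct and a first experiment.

My instinct is to hang PhoCl and ERT2 off each end for tightness. Yet in stable, induced cells that protein may change colour and never switch the reporter. Either the need for two cuts or a shortened Cre N-terminus could be responsible. The evidence is too slight to say, so I will avoid both.

One ERT2 holds poorly, which means I want two behind the same cleavage site. My proposal is full-length Cre at the free N-terminus, PhoCl, ERT2, about seven residues of glycine-serine linker, and another ERT2.

Leak will still rise with expression. I will sort dim and bright green populations, add the reporter afterwards, and try 2-10 nM doxycycline for only 24 hours. Light must follow washout quickly, since the protein lasts about a day. I will begin at 405 nm and 0.5 mW/mm², with three half-minute exposures at four-hour intervals.

Success means reporter switching five to six days later. I need wells with each treatment alone, both and neither. I will rank conditions by (both − neither)/(doxycycline alone − neither), rejecting any with too few recombinants.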